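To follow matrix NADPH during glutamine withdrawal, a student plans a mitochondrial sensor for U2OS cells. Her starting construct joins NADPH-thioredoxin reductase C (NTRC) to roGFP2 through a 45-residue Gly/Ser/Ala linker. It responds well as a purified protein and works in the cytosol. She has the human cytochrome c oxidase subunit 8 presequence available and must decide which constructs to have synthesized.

She should shorten the linker to 30 residues. With the presequence simply added, the 45-residue sensor can remain cytosolic, whereas the shorter form accumulates in mitochondria and retains its NADPH response. The main construct is therefore presequence, complete NTRC, 30-residue Gly/Ser/Ala linker and roGFP2. Stronger presequences and different linker compositions are untested remedies and come later. Because the evidence is qualitative and covers only two linkers in one sensor, she should also order the original length with the same presequence, image both against a mitochondrial marker, and confirm sensing in the variant that localizes.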